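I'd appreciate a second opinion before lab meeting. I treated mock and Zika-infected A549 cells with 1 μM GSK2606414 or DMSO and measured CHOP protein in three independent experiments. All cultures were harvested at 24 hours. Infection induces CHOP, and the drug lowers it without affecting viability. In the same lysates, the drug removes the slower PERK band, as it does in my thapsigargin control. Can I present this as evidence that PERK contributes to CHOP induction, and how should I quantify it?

Yes, the ordinary reading fits your experiment. Attribution with this compound becomes difficult at 48 and 72 hours in Zika-infected A549 cells. By then it also partly lowers IRE1α phosphorylation, and downstream markers have faded, so both sensors need following directly. Your cultures all ended at 24 hours, before that effect appears, and you confirmed PERK inhibition in the very lysates that supplied the result. CHOP is also near its peak then and is present in your infected DMSO lanes, so its decrease is meaningful.

Go ahead with standard densitometry. Use unsaturated exposures and divide each CHOP signal by its loading control. For each experiment, calculate percent reduction in infected cells as 100 × (1 − normalized CHOP with drug / normalized CHOP with DMSO). Run a paired test on the logged values and plot all three pairs.

Show the PERK band shift beside that graph, with the mock and thapsigargin lanes and your viability data. State that the results support a PERK contribution to CHOP induction at 24 hours.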